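A cytometrist naturally assumes that cells which glow more with an antibody than without it carry its target. Mast cells in older mouse marrow cultures break that rule. They hold on to irrelevant antibodies too, probably through their granules, and so get counted as other blood lineages.

A biochemist may similarly infer a binding site when a compound slightly stabilises a protein against heat, but only with one domain present. Detergent can reproduce the pattern, probably because exposed hydrophobic patches accept many molecules. Both workers compare something with nothing, when they need a similar thing without the specificity.

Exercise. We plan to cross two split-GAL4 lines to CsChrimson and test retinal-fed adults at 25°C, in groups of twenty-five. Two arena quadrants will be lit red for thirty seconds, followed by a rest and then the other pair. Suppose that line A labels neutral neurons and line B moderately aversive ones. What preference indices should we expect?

Solution. Predicting zero for A and a negative value for B assumes that an agent without its specific action is equivalent to no agent, although its mere presence can move a measurement. Here the equivalent of the irrelevant antibody or the detergent is an illuminated fly with the effector and enhancerless hemidrivers.

The analogies give neither a mechanism nor a direction. It is a separate, unexplained fact, resting on limited evidence, that these empty split-GAL4 flies can be attracted to red light. Expect A to match them, possibly looking attractive, and B to fall below them. With an illustrative baseline of +0.25 and an effect of −0.25, B would score zero and be overlooked.

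The raw values therefore can't be predicted until the baseline is measured. Cross both empty hemidrivers to the same effector stock, since empty conventional GAL4 may show no attraction. Interleave all three genotypes with matched retinal, rearing and light, and judge each line by its mean index minus the control's.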